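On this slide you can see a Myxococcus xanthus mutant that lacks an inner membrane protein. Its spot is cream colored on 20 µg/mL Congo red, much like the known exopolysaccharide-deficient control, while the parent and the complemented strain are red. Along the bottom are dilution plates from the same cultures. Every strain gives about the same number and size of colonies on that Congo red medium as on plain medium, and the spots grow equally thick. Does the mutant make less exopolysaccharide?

The bottom row is where an experienced eye goes first, because it shows that the mutant forms colonies just as well with the dye as without it.

Why would we care? When a mutation weakens the cell envelope, an everyday dose of Congo red can hold back growth. You then get a pale spot simply because there is less there to stain, and putting the gene back rescues it whether or not the gene has anything to do with exopolysaccharide. A missing membrane protein would ordinarily raise that possibility.

But that explanation requires the dye to cost the cells something. Divide the count on dye by the count on plain medium, and here you get about one for every strain. The colonies are no smaller, and the spots are no thinner.

So we read the color in the ordinary way. The mutant grows normally, binds less dye, resembles the negative control and recovers when the gene is restored. That supports reduced exopolysaccharide. It is a qualitative answer, as any plate stain is, and we can now ask what the protein does.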